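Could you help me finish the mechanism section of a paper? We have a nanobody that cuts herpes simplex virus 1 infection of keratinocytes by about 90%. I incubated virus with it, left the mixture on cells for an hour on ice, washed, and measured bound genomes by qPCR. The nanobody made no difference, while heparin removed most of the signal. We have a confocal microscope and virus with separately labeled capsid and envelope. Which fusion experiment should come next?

Measure binding at 37°C before committing to fusion. On ice you may be seeing mostly heparan sulfate tethering, which is all your heparin control validates. An inhibitor can leave that untouched yet halve the particles that warm cells retain.

1. Preincubate virus for two hours at 37°C with buffer, a neutralizing nanobody dose, or an inactive nanobody. Split each mixture among cold binding, warm binding and infectivity assays.
2. Add the warm portion directly to cells at 37°C. After 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later.
3. Count all capsids per cell, surface and internal, without protease stripping. Divide treated by control to get A.
4. Separately find the fraction of capsids lacking envelope signal. Its treated-to-control ratio is P.

Low A suggests impaired stable attachment, whereas normal binding at both temperatures with low P justifies your fusion experiments. Both defects can occur together.

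Evidence for the temperature discrepancy is thin, so your paired assays are the test. Include early time points, because degradation also lowers counts.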